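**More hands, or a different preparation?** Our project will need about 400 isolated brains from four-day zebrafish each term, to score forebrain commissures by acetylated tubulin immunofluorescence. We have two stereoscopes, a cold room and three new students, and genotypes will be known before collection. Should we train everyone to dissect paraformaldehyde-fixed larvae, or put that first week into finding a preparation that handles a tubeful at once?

**Best answer:** Look at how the cost grows. Sharing out a task done specimen by specimen doesn't shrink it, while a treatment in solution takes little longer for a hundred than for ten. Whether tissue will yield to such a treatment can depend on how it was preserved, probably because cross-links make it harder to digest.

Your students would spend over thirty hours dissecting every term. Simply adding an enzyme to the existing protocol isn't a safe shortcut, as paraformaldehyde-fixed larvae can't be assumed to come apart.

Take the second route, starting from 2% trichloroacetic acid in PBST (PBS plus 1% Triton X-100). Anesthetized larvae fixed in this overnight in the cold, washed, and rocked in 1 mg/mL collagenase release intact brains when gently swirled. Use your week to compare 10, 15 and 20 minutes of digestion, stopping with PBST washes sooner if the bodies start breaking. The brains look indistinct in bright field but stain well for tubulin, so choose the time that gives the most brains with continuous commissures in wild-type fish.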